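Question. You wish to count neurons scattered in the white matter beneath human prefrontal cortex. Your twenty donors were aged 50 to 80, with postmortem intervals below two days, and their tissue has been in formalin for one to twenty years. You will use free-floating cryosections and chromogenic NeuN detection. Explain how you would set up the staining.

Model answer. Detection depends on one binding site in unequally processed specimens. Anything that obstructs that site makes its owner seem rare. Some antibody fragments, for example, miss assembled HIV envelope protein while binding its separate subunits, probably because adjacent subunits are in the way.

Formalin cross-links might obstruct NeuN likewise, making long-stored donors seem poor in neurons. Which antibody escapes must be learned by testing, since clonality does not predict it.

I would begin with mouse ab104224, which can stain cortex after twenty years, whereas rabbit ab177487 can fail by five. As findings vary between laboratories, I would pilot both fixation extremes, using overlying cortex as a positive control. Sections would receive twenty minutes of hot citrate at pH 6.0, then antibody at 1:5,000 for eighteen hours. Even this stain fades somewhat, so I would include fixation duration as a covariate.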